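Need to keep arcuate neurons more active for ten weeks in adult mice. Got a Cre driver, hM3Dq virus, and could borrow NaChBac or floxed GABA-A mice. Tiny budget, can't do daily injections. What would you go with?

I'd use your hM3Dq virus with CNO in the drinking water. It needs no daily injections, and you can start after recovery and wash out at the end. The main risk is a fading effect, so pilot it first.

1. Confirm the virus is Cre-dependent, then inject about 100 to 200 nL per side at a few times 10^12 vg/mL. Allow three weeks for expression.
2. Check targeting with one CNO injection at 1 mg/kg. If your driver is AgRP, daytime feeding should be obvious within an hour.
3. Start at about 1 mg/kg/day, or roughly 6 to 8 µg/mL for a 25 g mouse drinking 3 to 4 mL, increasing toward 5 mg/kg/day if needed. Ten weeks takes about 2 to 10 mg per mouse, plus bottle waste. Use water-soluble CNO in small, foil-wrapped bottles, changed every two or three days.
4. Give the same water to Cre-positive mice with a reporter-only virus, since CNO converts partly to clozapine. Track weight, food and water weekly.
5. Run three or four pilot mice for a month and check Fos, perfusing a few hours into the dark phase. In the main cohort, test washout and rechallenge, then count labeled neurons. Fos can adapt, so slice recordings are better evidence of sustained activation.

Mice drink mostly at night, so stimulation will be uneven. If you need it around the clock, or the pilot response fades, switch to Cre-dependent NaChBac. It needs one surgery and no drug, and is the cheapest choice if you can borrow packaged virus. However, it's irreversible and changes firing toward long depolarizations and bursts, so verify activity and survival.

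I'd skip the floxed GABA-A mice unless inhibition itself is your question. Crossing them to your driver takes months and deletes during development, allowing compensation, while injecting AAV-Cre loses cell-type specificity. Adult deletion of the γ2 subunit can also kill hypothalamic neurons within your ten weeks, turning activation into a lesion. Arcuate neurons may differ, so if you use these mice, check cleaved caspase-3 and count neurons independently of the reporter at about four, eight and ten weeks.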